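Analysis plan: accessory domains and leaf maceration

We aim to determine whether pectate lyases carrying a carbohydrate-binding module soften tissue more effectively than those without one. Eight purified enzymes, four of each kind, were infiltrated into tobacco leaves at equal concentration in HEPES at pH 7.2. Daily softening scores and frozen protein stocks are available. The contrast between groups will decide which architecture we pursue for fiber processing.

The existing scores cannot settle this contrast, because an enzyme far from its optimal pH may barely macerate, mimicking a domain effect. We will first measure polygalacturonate cleavage at 235 nm across pH 3.8 to 10. Each protein will then be dialyzed into phosphate-free buffer at its optimum and reinfiltrated, with protein and calcium equalized, beside its final dialysate. Groups will be compared on each enzyme's softening above that control, with pH reported. Because direct evidence for this buffer effect is sparse, parallel patches at pH 7.2 will measure it here.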